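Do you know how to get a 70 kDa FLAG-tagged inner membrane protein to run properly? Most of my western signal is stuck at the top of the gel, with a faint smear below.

If you're boiling the sample, stop. Hydrophobic membrane proteins often aggregate when heated in SDS, giving exactly this pattern. Start with fresh material, since the aggregates rarely redissolve, and incubate it in sample buffer at 37 °C for 30 minutes.

For the next gel, split one sample between room temperature for 30 minutes, 37 °C for 30 minutes, 50 °C for 10 minutes and your usual treatment. Include an untagged control, and leave the stacking gel on for transfer so you can see what remains stuck.

If gentler heating isn't enough, work through these in order:

1. There may be too little detergent for the amount of protein and lipid. Use at least 2% final SDS and load a quarter as much. Resuspend pellets fully before adding sample buffer, and avoid TCA precipitation.
2. Disulfides may be linking the protein. Add fresh DTT to 50 to 100 mM, especially if your sample buffer is old.
3. DNA may be trapping it in the well, which is likely if the lysate is stringy. Unboiled samples are often viscous, so treat with Benzonase and magnesium before adding SDS, or sonicate briefly without letting them heat up.
4. The protein may need extracting first. Solubilize membranes in 1% DDM with protease inhibitors for an hour at 4 °C, spin at 100,000 g for 30 minutes, and mix the supernatant with sample buffer. Alternatively, try sample buffer containing 6 to 8 M urea, kept at or below 37 °C.

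Run an 8 or 10% gel and wet transfer to PVDF, using 10% methanol and adding 0.02 to 0.05% SDS if protein stays in the gel.

Don't be surprised if the recovered band runs at around 50 to 60 kDa. Proteins with many transmembrane helices often migrate faster than predicted, so a sharp band there that's absent from the untagged control is probably your full-length protein.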